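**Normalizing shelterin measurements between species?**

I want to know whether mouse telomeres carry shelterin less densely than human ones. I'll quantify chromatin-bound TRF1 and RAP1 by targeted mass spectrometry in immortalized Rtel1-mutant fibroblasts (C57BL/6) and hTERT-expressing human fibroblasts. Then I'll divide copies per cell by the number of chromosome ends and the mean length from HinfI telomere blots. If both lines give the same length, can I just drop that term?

**Best answer**

Keep the term, and get it from sequencing. For mouse fibroblasts like yours, the blot mean is around 10 kb higher than the sequenced median repeat length. The human excess can be about half as large, so identical smears can hide mouse tracts that are very roughly 40% shorter. Those cross-species figures describe only one pair of lines, so don't borrow them as corrections. Still, a mismatch that size would make equal protein densities look about 40% lower in mouse, creating the very effect you're looking for.

Run NanoTelSeq long-read sequencing on the passages you use for proteomics, with 1–10 µg of high-molecular-weight DNA per multiplexed sample. Rank reads longest first, and keep those longer than the running median telomere length plus 100 nucleotides to reduce truncation bias. Then calculate:

Density = bound copies per cell ÷ (chromosome ends per cell × mean sequenced repeat length in kb).

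The mean belongs here because you need total repeat DNA. Sequencing might favor short telomeres, so process both lines identically, and base your species comparison on those sequenced denominators.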